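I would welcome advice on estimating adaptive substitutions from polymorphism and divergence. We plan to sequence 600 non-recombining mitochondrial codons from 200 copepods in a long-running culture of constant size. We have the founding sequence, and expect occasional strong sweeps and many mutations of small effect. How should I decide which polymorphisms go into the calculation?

People generally fret first about assigning ancestral states, but the founding sequence takes care of that.

Your choice amounts to deciding what counts as debris, and that is risky when the debris has a composition of its own. Spin a detergent-free worm homogenate to clear it, and membrane-bound proteins leave too, so a protein that only relocated can seem scarce.

The conventional 15–75% window treats very common variants as debris. Yet in linked sequence, sweeps push weakly deleterious mutations to high frequency and fix them. Remove that evidence and your non-adaptive baseline tends to be too low, leaving hitchhikers to be called adaptive.

Divide the unfixed derived variants into low (1–29 copies), middle (30–150) and high (151–199) classes. For each, calculate R = non-synonymous count/(synonymous count + 1). Also average copy number times variant count over every copy number in the class, giving WA for non-synonymous and WS for synonymous variants.

If R(low) clearly exceeds R(middle) and sweeps occur, use 30–199 copies. If those ratios are similar, WA rises from middle to high, and 2WA(high) − WA(middle) − WS(high) × R(all) is positive, beneficial mutations are competing, so use 30–150. If WA rises strongly but that expression isn't positive, background selection dominates whatever the ratios show. Both windows may then underestimate, so consider asymptotic extrapolation.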